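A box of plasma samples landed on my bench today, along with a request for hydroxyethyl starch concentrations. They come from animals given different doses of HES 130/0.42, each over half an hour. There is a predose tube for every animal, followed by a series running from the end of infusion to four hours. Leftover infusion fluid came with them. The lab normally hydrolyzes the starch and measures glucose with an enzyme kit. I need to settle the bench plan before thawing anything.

What will the kit actually count? It detects glucose units without hydroxyethyl groups, so standards made from the infusion fluid work only if the circulating starch keeps the same proportion of those units. It does not. The degree of substitution, DS, climbs, probably because the lightly substituted material disappears first, and the kit therefore underestimates HES.

My instinct is to trust the earliest tube and worry about the late ones. But the animal has been cutting and clearing starch since the first drop went in. Most of the climb is already behind that earliest post-infusion tube. I need a total-glucose measurement for the whole series, and I should anticipate values some 15–30% above the kit's at both ends.

First, I will give plasma and infusion-fluid standards the same hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization. Each hydrolysate gets both the kit, for unsubstituted glucose U, and o-toluidine, for total glucose T.

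Next, I will see whether the fluid's U/T matches 1 − DS₀, which is 0.58 by the label. For an agreement control, I will add fluid to ice-cold predose plasma and process it straight away. No post-infusion tube can do that job or supply a scaling factor.

Then I will read HES from the o-toluidine standard curve and report those values, peak and all. Alongside them I will list DS = 1 − U/T, taking U before any conversion to HES. The ratio of o-toluidine to kit concentrations will be (1 − DS₀)/(1 − DS), although that match proves nothing extra because the inputs are shared.

Finally, I will test two changes separately for each dose: fluid to first sample, and first sample onward. Seeing the rise begin would take draws during a future infusion.

My expectations come from sparse pig evidence on a single product. Agreement in my spikes, together with a gap in the dosed samples, would support the same explanation here.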